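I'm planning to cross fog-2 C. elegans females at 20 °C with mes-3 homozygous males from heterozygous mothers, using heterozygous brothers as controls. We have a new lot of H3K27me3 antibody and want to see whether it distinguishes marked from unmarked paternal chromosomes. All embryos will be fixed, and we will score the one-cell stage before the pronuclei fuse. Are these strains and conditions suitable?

Yes, they are. The choice of mother becomes a concern when the readout is adult sterility caused by unmarked sperm. That outcome reportedly needs mes-3/+; fem-2(ts) mothers, feminized at 24 °C, and is known to appear in offspring grown at 15 °C. You are scoring fixed one-cell embryos, where the paternal signal reflects what the sperm delivered. Here fog-2 only has to prevent self-fertilization, so go ahead at 20 °C.

Pick females as L4s to ensure that they are virgins, and mate them overnight to each class of male. Dissect, freeze-crack and fix both groups in the same session. Stain with the new lot, a DNA dye and an antibody against a general histone, which will show that both pronuclei are accessible. Include a slide without primary antibody to measure background.

Image everything with the same settings. The maternal pronucleus provides an internal positive control. A good lot should stain both pronuclei in control embryos and only the maternal one in embryos from mutant fathers. Compare the background-subtracted ratio of paternal to maternal signal across independent preparations.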